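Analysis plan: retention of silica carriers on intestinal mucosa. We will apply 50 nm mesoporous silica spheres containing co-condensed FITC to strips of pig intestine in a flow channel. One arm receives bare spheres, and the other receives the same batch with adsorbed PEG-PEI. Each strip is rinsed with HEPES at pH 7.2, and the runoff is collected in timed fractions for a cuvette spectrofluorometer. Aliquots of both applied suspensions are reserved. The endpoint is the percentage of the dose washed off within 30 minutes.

The natural first choice is to read the runoff directly against a single curve made from bare spheres. We will not do so, because adsorbed PEG-PEI can make these particles roughly 5 to 20 times dimmer in neutral buffer. At the upper end, complete wash-off would look like 95% retention. Positive surface charge might suggest a higher local pH and brighter fluorescein, but it does not report conditions around the embedded dye.

We will plan for a 20-fold drop at this particle size. The evidence for that figure is limited, so we will measure our own.

1. Take a bare control through the coating incubation and washes without polymer. Save the supernatants from both preparations and check them for lost dye.
2. Read both formulations in HEPES at equal silica concentration, using slit widths and a detector voltage that keep both in range. Calculate relative brightness as R = (coated − blank)/(bare − blank).
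3. Dilute each reserved suspension in runoff from untreated tissue to make a separate standard series for each arm. Include runoff blanks.
4. Bring fractions, standards, blanks and the pair from step 2 to 1 M NaOH, using identical volume ratios, and rock overnight. This dissolves the silica and puts all the dye in the same alkaline environment.
5. Read at 490 nm excitation and 520 nm emission. Calculate concentration as (signal − blank)/slope, using that arm's own slope and the standards' concentrations before NaOH addition.
6. Multiply by each fraction's collected volume, sum over 30 minutes, and express the total as a percentage of the applied mass.
7. Recalculate R for the digested pair. A return towards 1 points to the dye's environment, whereas a lasting deficit suggests dye loss.

The assay counts all dye, including any that leaked from the particles, and we will report that limit. Tissue images will be used only to show location.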